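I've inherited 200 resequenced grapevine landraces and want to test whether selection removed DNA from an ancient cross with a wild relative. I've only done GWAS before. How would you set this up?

I'd test whether wild ancestry is lower where genes are dense and recombination is low. First remove clones and close relatives, then confirm the cross with D statistics in Dsuite, using about 20 wild genomes screened for feral vines, minimally admixed cultivars and a muscadine outgroup.

Estimate local ancestry with Ancestry_HMM, or use windowed fd if your reference panels are weak. Average the posteriors without a cutoff, since confident calls favor low recombination regions. Regress on coding density and pedigree-based recombination rate at 100 kb, 1 Mb and 5 Mb, with a chromosome jackknife for errors. Repeat with a second caller and with thresholded calls, and infer selection only at scales where the maps and slopes agree, since missed short tracts can reverse a fine-scale slope.

Unlike in GWAS, your null should come from neutral simulations (msprime works well) run through the same pipeline, because drift alone creates ancestry deserts. Allow for clonal propagation, which means far fewer sexual generations than the cross's age suggests.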